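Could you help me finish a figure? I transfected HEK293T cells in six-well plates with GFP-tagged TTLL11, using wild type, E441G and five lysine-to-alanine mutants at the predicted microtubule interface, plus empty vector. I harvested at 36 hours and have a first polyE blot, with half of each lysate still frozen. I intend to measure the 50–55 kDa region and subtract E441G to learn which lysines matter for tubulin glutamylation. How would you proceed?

Your signal arises when TTLL11 adds glutamate chains to proteins and polyE binds them, whatever the protein. In these cells, that includes an unidentified substrate between α- and β-tubulin. Binding mutants keep modifying it, so your wide box could hide their defects. E441G doesn't modify it and therefore cannot cancel it.

1. Add an I594W transfection. It should lose tubulin signal but retain the middle band, letting you verify a pattern known only from qualitative blots.
2. Pour a 10% gel with 74:1 acrylamide:bis, 375 mM Tris at pH 9 and 0.1% Sigma L5750 SDS. Run it in 50 mM Tris, 384 mM glycine and 0.1% SDS, initially at 150 V for 80 minutes, with loads in the linear range.
3. Most importantly, overlay polyE with α- and β-specific antibody signals. Never assume the next band under α is β.
4. Box all three bands individually. Score β, since α is largely tyrosinated and poorly modified, and report the middle band separately.
5. With GFP levels comparable, calculate R = β polyE/total tubulin and plot (R_mutant − R_empty)/(R_wild-type − R_empty).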